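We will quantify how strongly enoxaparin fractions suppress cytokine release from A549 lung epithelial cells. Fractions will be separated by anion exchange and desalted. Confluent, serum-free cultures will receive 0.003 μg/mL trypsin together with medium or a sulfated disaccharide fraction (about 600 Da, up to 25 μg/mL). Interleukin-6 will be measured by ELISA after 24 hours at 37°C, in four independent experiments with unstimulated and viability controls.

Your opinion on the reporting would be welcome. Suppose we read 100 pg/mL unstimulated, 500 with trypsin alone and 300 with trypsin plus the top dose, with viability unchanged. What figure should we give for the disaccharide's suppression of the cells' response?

The response to trypsin is the rise above unstimulated release, which is 500 − 100 = 400 pg/mL. With the disaccharide, that rise is 300 − 100 = 200 pg/mL. Comparing 300 directly with 500 gives a 40% reduction, but includes basal release that trypsin did not cause. Unchanged viability argues against cell loss as the explanation.

Since the two agents are added together, it is reasonable to ask whether the sugar simply neutralises the trypsin. At roughly 40 μM against 0.1 nM enzyme, there is plenty of it, but excess alone does not produce inhibition. It would need to bind with an affinity of tens of micromolar or better at physiological salt, and in a way that blocks receptor cleavage. Heparin's electrostatic binding to proteins generally depends on longer chains making multiple contacts, which a disaccharide cannot provide. Trypsin's specificity pocket is also negatively charged and selects lysine and arginine side chains, making a sulfated sugar a poor competitor. Direct neutralisation is therefore unlikely, and your percentage describes the reduction in output without depending on which step is inhibited.

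Calculate the baseline-corrected value within each of the four experiments and give the mean with its confidence interval. On these readings, report **50% suppression of trypsin-induced interleukin-6 release at 25 μg/mL**, with no change in viability.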